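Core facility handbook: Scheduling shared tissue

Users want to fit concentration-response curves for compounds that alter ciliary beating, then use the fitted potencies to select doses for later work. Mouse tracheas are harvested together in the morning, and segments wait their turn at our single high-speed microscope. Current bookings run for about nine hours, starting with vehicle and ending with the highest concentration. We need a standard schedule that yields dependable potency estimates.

Beat frequency in isolated trachea depends on waiting time, falling without glucose and gaining roughly a third with it. Running concentrations in ascending order builds that trend into the curve.

1. Prepare 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. These three sustain beating for up to twelve hours. Add calcium or buffer when the compound's action requires calcium or controlled pH.
2. Harvest, store and film in that bath, holding it at 37–37.5 °C without CO₂. Chilled saline and long refrigeration both reduce the number of active cells.
3. Shuffle the concentrations and keep exposure times equal, so that dose does not follow the clock.
4. Film a same-mouse vehicle segment beside each treated one, and fit the curve to treated frequency divided by vehicle frequency. Richer medium cannot replace this control, because beating accelerates there too.
5. Record active-cell counts and bead movement, since frequency describes only the survivors.
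6. Rehearse one entire booking alongside L-15 with 10% fetal bovine serum, including viability and pH checks, because this bath has had little testing.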